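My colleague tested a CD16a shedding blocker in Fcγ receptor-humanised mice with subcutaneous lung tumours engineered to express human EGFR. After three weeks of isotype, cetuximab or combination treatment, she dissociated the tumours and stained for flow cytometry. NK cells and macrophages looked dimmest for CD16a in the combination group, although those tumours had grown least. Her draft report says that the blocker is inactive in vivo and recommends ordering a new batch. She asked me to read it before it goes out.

Data like these arise because surface CD16a is set by production and internalisation as well as cleavage. Inside a tumour, sustained receptor engagement and cytokines such as TGF-β may pull it down while shedding is blocked. That mechanism remains unproven, but low tumour staining can accompany an effective combination, so the draft's conclusion does not follow. A new batch could give the same picture.

The essential change is to measure NK cells in blood, where cetuximab causes a loss that a working blocker prevents. I recommend the following repeat.

1. Use about 7–10 mice per group, retaining the three arms and ideally adding blocker alone. A suitable schedule is 0.1 mg of each antibody on days 5 and 6 and weekly thereafter.
2. Verify that the anti-human CD16 detection clone still binds with the blocker present.
3. Take blood into anticoagulant on day 21, remove red cells by lysis, and stain cold without delay.
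4. Identify NK cells as live, single, non-myeloid CD45⁺CD3⁻NK1.1⁺ events, with no reference to CD16.
5. Place the positive gate using a fluorescence-minus-one control, and report 100 × CD16a⁺ NK cells / all NK cells per animal.
6. Establish that cetuximab alone reduces this percentage from the isotype level, then test whether adding the blocker restores it. Size both effects in a pilot before fixing pass criteria.

She should not pool in monocytes, which may show no cetuximab-induced loss. An unclear result calls for a PMA challenge of NK cells, in which the blocker should keep CD16a on the surface and reduce its release. A non-cleavable CD16a control can expose staining effects unrelated to shedding.

Support for the blood–tumour contrast is still slim, and other partner antibodies may behave differently, so the first comparison in step 6 is indispensable. For now, her report should say that blockade in vivo has not yet been determined.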